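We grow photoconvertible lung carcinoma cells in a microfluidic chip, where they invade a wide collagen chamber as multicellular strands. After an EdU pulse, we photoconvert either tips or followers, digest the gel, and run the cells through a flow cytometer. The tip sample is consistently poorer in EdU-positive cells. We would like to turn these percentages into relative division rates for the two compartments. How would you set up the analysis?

Those percentages cannot give division rates if cells change compartment between replication and mitosis. In 3D strands, followers can finish S and advance during G2, making an EdU-poor tip the most frequent site of division. Not every lab sees this, so check it on your chip.

Add a DNA stain, phospho-histone H3, and Ki-67 to your panel, and gate single cells. For each compartment, calculate G2/S and M/Ki-67. Both should match between compartments if positions are fixed and phase durations uniform, whereas higher tip values suggest drift. A FUCCI green gate would blur this by combining S and G2.

Because digestion takes time, also fix intact chips immediately after EdU pulses spanning 15 to 120 minutes. Identify G2 by cytoplasmic cyclin B1 without phospho-histone H3. Drift predicts that older, EdU-negative G2 cells lie ahead of younger, EdU-positive ones.

Estimate relative division rates by dividing the raw mitotic fraction of tips by that of followers. Verify this with time-lapse counts of divisions per cell-hour, since longer mitoses at the tip would also raise that estimate.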